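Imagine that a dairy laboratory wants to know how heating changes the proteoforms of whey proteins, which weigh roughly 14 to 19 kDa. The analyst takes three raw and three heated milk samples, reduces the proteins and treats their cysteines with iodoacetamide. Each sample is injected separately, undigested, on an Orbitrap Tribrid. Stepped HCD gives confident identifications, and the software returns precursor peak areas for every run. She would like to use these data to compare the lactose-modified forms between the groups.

Should she go ahead? She should, and it is worth seeing why, because whole proteins, a cysteine reagent and six samples may remind you of a troublesome experiment.

When intact proteins carry iodoTMT, their quantities are read from reporter ions that must be broken off in the collision cell. That takes much more energy than sequencing does. A stepped scan then leaves many identifications without a full set of channels, and we would acquire CID at 25% for sequence alongside HCD at 80% for reporters.

Now look at her reagent. Plain iodoacetamide simply caps the cysteines, and it has no reporter. Her quantities come from precursor signals in separate runs, recorded before any fragmentation. HCD only has to identify the molecules, and it is already doing so. An extra high-energy scan would slow the cycle and add nothing to her peak areas.

So she follows the ordinary label-free procedure. First, she deconvolves the MS1 spectra, gathering the charge states of each proteoform into one feature. Second, she aligns the runs and matches features by mass and retention time. Third, she assigns identities from the stepped HCD spectra, allowing for capped cysteines and lactose adducts. Fourth, she integrates each feature across its elution peak and normalizes for loading. Fifth, she compares log abundances between raw and heated milk, treating each milk sample as one replicate and correcting for multiple testing.

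Her quality checks are the usual ones too. Repeated injections of a pooled sample will reveal drift, blanks will reveal carryover, and a dilution series will show whether the strongest signals respond linearly. She need not discard proteoforms that lack cysteine, since they give precursor peaks like any other.

Before you alter a fragmentation method, then, ask which signal supplies the quantity. Here it is the precursor, and her settings can stay.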